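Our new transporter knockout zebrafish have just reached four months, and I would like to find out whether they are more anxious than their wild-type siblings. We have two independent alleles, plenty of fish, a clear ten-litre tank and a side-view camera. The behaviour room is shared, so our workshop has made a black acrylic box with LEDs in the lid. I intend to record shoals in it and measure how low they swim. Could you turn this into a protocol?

Use the box for half of your recordings and do the other half in the open room, for both alleles and their siblings. This matters more than any other choice. Severe bottom-dwelling can vanish in a sheltered box, whereas some mutants rise to the surface only inside one. A wild-type pilot cannot choose between the setups, because wild types may look the same in each.

1. Set up the open condition with the tank uncovered on a table at the centre of the room, giving the fish a broad view. Aim for roughly 400 lux from the ceiling, with a light panel 40 cm behind. Don't assume that lining the box in white would do instead.
2. Set up the box so that it blocks all outside views, with the LEDs constant. Keep the same tank and water level, and match brightness as well as you can.
3. Decide how many shoals you need from pilot variation between shoals. Assign fresh shoals of ten to each condition, or balance which comes first.
4. Allow five minutes of acclimatisation and record for ten minutes.
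5. Reduce each recording to mean proportions in the upper, middle and lower thirds.
6. Treating shoals as replicates, calculate D, the mutant mean minus the sibling mean, for each condition. Test D(open) − D(box) to see whether the effect depends on the setting.
7. Cross-check with single fish in a novel tank, and compare depth in covered and exposed home tanks. A hit should appear in both alleles, and an endurance test should show that the fish are not simply weak.

Call the result negative only if both conditions' intervals exclude an effect you would care about, and describe both setups. Report any surface preference without labelling it calmness, as nobody knows what it means.

This masking is documented for just one gene family, and shelter is its likely rather than proven cause. Your two conditions will show whether it affects your knockout.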